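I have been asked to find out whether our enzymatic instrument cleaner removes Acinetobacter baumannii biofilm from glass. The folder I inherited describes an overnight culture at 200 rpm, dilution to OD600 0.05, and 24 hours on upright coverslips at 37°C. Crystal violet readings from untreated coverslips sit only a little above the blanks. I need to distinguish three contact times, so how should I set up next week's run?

I need more biofilm to remove. A longer assay is tempting, but my first change will be to take the starter off the shaker. Static starters give much more biofilm on glass at 24 hours, and diluting to the same OD does not erase that difference.

I will put a fresh colony in low-salt LB and leave it still at 37°C for about 24 hours. At harvest I will mix it, read the OD600 and promptly dilute to 0.05 in fresh broth, with no shaken subculture in between. Coverslip growth and staining can stay as they are.

The size of the gain is uncertain for our strain, so I will first grow at least three independent starters each way, matched in age, vessel and volume. Dividing the blank-corrected static signal by the blank-corrected shaken signal gives the gain. The scatter must also be small beside the differences I hope to see between contact times.

All cleaner treatments will then share one starter condition. My conclusions will concern stained biomass, since crystal violet cannot establish killing.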